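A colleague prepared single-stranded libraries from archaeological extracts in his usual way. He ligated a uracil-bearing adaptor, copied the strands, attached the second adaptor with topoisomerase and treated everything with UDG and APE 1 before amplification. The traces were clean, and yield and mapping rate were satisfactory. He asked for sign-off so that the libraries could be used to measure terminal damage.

Digesting dimers after copying seems safe, but the copy remains unfinished while UDG attacks the original's deaminated cytosines. The 3′ C-to-T rise can vanish although 5′ damage and all his checks look fine.

Before sign-off, he should remake a library without either enzyme, using a uracil-tolerant polymerase and an HPLC-purified, 5′-phosphorylated adaptor whose uracil is replaced by dSpacer, an abasic analogue. This keeps damage at both ends and suppresses dimers, albeit less effectively with very little DNA. As evidence across protocols is sparse, he should compare both preparations end by end.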